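Dear student,

It is easy to misread one glowing marker as proof that a cell expresses all the plasmids it was given. With three or more, many cells express only some, and nobody knows why. Counting them as complete understates what a complete cell produces.

Neuroanatomists face something similar. Small tracer injections into descending pathways miss the earliest-born neurons of mouse cortex, which are then wrongly excluded from that projection class. Both errors treat partial reach as total.

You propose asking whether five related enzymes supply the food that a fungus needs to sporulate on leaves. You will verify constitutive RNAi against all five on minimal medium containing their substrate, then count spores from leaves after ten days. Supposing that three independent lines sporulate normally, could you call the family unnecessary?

That inference needs the whole set to be affected when it counts, since any remainder may do the job. Your lines may resemble the partly expressing cells, and individual genes the missed neurons, although no mechanism is shared. Normal counts could lead you to exclude enzymes that matter.

Even with a constitutive construct, targets silenced in culture can return to wild-type levels or higher in the host. Choose your lines by measuring all five transcripts in leaves, early and near sporulation, against fungal references and matched wild type. Use three biological replicates, repeat the measurement in the spore experiment, and claim nothing about genes that escape.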